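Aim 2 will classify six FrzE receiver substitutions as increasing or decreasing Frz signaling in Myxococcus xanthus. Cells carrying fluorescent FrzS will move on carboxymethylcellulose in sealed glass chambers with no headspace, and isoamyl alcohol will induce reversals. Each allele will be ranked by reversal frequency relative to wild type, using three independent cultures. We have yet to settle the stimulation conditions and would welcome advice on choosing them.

Review: Evaporation of the alcohol is the obvious objection, but the filled, sealed chambers answer it.

The weaker point is the assumption that more signal always means more switching, in a panel that may include strains with no working brake. Switching requires a system to keep leaving each state that it enters. Strong input without restraint can halt that cycle, so the most active pathways may yield the fewest events.

The receiver domain is inhibitory, and the natural choice of dose would be about 0.15%, where wild type reverses plentifully. Substitutions that disable the domain would then rank at the bottom, beside a dead kinase, and be classified as decreasing signaling.

The proposal should state that receiver mutants change rank with stimulus. They exceed wild type up to about 0.075% and essentially cease reversing above it. Over-signaling is the probable cause, although the molecular mechanism is unresolved.

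Please titrate every allele, wild type and a kinase null from zero through the wild-type plateau, with extra points near half that dose. Film every 15 seconds for at least 10 minutes per cell, and count only direction changes with a FrzS pole switch. Report each allele on both sides of any crossover. For those that collapse, budget for an additional deletion of the amplifier FrzZ, and withhold classification until you know whether it restores high-dose reversals, as excess signaling predicts.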